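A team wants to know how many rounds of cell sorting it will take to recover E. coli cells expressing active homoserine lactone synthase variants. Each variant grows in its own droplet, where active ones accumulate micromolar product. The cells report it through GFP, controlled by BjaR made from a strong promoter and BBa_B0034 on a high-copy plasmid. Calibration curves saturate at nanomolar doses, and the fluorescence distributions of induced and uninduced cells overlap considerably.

Strong translation on a high-copy plasmid suggests surplus BjaR, which would limit enrichment per round. Let R be activator abundance. Ligand-free activation grows with R, whereas induced output saturates and can then decline. Lowering R from great excess therefore shrinks the denominator of on/off while preserving or raising its numerator. More ligand is then needed, which micromolar product supplies. So cut BjaR translation about a hundredfold with BBa_B0033. Gains may vary between strains, so repeat the calibration, then calculate sorting rounds from the new fractions of induced and uninduced cells passing the gate.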